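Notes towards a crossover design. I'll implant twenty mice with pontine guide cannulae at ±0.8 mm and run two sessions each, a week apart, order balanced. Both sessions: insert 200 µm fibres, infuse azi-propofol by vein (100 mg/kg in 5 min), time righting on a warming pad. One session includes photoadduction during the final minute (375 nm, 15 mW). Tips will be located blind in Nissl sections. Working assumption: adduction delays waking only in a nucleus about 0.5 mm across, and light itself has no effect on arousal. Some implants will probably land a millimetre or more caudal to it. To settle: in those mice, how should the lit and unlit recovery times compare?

The obvious expectation is that these mice recover at about the same time in both sessions, since the dose is identical and adduction occurs outside the responsive nucleus.

That could fail if enough light reached the nucleus anyway, because the drug is present throughout the brain. However, 375 nm light is strongly scattered by tissue and absorbed by haem, fading over a few tenths of a millimetre as a rough estimate. A tip a millimetre or more caudal is several such lengths away, with the nucleus off the beam axis. Allowing for geometric spreading too, exposure there should be roughly a hundredth or less of that beneath a well-placed tip. Near misses might give partial effects, but adduction should be concentrated around the fibre. Activated drug is too short-lived to travel to the nucleus, and balanced order guards against session effects.

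The obvious reading holds. Clearly caudal implants should give similar lit and unlit righting times, so I'll analyse them separately as anatomical controls for the delay expected with correct placement.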